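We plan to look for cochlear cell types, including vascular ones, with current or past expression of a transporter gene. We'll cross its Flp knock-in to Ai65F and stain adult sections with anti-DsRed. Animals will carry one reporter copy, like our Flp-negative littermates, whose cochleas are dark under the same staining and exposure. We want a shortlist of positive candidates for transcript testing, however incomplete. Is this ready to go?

Most people would worry that weak Flp expression will miss cells, but you are making no claims about unlabeled ones.

What caught my eye was your reliance on a stop cassette to keep the reporter quiet. Nominally silent systems can remain active enough to supply convincing false positives. Ai65F itself can produce tdTomato without Flp in vessels of the trachea, bladder and gut, where red vessels should be presumed background until reporter-only organs have been examined.

To fool you, however, it would have to give visible Flp-independent signal in your organ, under your conditions. Your matched littermates are exactly that test, and their dark cochleas agree with what is known of this line. Go ahead as planned. Treat labeled cochlear cells, including any vessels, as driver-dependent, and put them on your shortlist.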